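A neuroscientist would naturally assume that, because touch recruits inhibition, all neurons given light stimulation during whisker movement will respond below the sum of the two separate responses. Yet in mouse cortex, cells strongly driven by those whiskers roughly reach the sum. The reason is unknown, but a population-wide figure plainly misrepresents them.

Pooling can also hide a response outright. The kinase Akt associates with so few copies of its target complex that a substantial loss of one subunit from those copies is invisible in bulk. It emerges when Akt itself is captured with its partners. In each case, the material must be sorted before it is summarised.

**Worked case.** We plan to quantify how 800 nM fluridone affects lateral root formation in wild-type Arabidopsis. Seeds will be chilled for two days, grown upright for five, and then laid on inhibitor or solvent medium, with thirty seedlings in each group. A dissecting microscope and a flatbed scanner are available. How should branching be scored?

Where neurons differ in tuning and complexes in their binding partner, segments of these roots differ in whether they predate exposure. Unlike the unbound complexes, however, neither segment is an inert background. One subtracts from the other, so both need measuring. An unchanged total on a shorter root would invite the mistaken verdict that increased density is only arithmetic.

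The directions must be learned from the plant itself. Fluridone raises the absolute number of laterals on the segment that predates transfer, apparently by elevating auxin for a time, and sharply reduces it on the segment grown afterwards. Scoring the latter alone misses the induction. We therefore mark each tip's position at transfer and scan daily. After three to four days, we count emerged laterals on either side of the mark, and report each segment's count and length against the same segment in solvent controls.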